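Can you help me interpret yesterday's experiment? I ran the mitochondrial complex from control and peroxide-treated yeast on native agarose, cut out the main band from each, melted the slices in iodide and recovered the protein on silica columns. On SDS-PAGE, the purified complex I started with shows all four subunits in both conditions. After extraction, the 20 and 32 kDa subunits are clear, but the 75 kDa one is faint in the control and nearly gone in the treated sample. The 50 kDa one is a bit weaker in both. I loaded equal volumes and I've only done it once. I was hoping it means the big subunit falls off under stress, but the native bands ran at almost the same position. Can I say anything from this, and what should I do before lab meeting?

You can't yet say that the subunit falls off. My best bet is extraction bias, since your losses increase with size even in the control. Protein melted in iodide without a reductant tends to stay on the silica, possibly because it oxidises and crosslinks during heating.

The extra loss after peroxide could be ordinary column variation, oxidised protein sticking more tightly, or real dissociation. Similar native migration argues against losing 75 kDa, though only weakly, because agarose resolves size poorly and charge matters too. Your starting gel shows that the subunit is present, but not that it is attached.

Before lab meeting, I'd do these in order:

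- Rerun the native gel, melt each band directly in reducing SDS sample buffer, and load it warm beside its input. Compare the 75 to 32 kDa ratio within each lane, which corrects for loading.
- Put both starting samples through iodide and silica without the native gel, with and without 1% fresh DTT added before heating. If the pattern reappears, extraction explains it. If DTT restores the band, include it whenever you melt slices.
- If you kept the columns, strip them with hot SDS and DTT and look for the missing subunit. A blank result won't rule out sticking, since reductant added this late releases protein poorly.

If the loss persists without silica, look for released subunit elsewhere in the native lane, then confirm with three independent preparations and blue native PAGE or size exclusion.

For now, you could report: "All four subunits are present in both preparations. Recovery of the largest is poor, and a possible peroxide effect needs controls."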